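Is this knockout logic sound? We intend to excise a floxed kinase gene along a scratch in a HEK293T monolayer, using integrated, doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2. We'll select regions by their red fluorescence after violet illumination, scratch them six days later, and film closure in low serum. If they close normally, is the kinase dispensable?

Best answer: Your perturbation depends on two separate releases, while your marker reports only exposure. When both of two inefficient steps are required, abundant signs of triggering can accompany very little finished product.

Cre with one PhoCl severed still carries an ERT2, so your red regions might retain the gene, and normal closure would say nothing about the kinase. Flanked Cre can photoconvert without recombining in such cells. Why is unsettled, since an N-terminal deletion in that construct could also explain it.

Switch to Cre-PhoCl-ERT2-ERT2, with intact Cre at the very start, so that a single cut removes both anchors. Titrate doxycycline from about 2-10 nM for just 24 hours, because extra expression also increases deletion in the dark. Wash out and illuminate promptly. Before interpreting any film, measure excision in lit and unlit regions at five to six days.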